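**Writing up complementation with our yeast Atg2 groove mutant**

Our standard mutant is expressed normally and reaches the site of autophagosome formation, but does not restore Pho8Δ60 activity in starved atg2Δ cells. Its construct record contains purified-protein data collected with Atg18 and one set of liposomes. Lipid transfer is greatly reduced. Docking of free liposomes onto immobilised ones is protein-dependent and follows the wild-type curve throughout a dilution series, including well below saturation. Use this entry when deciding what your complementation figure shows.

1. Cite the docking curves alongside your figure. Failed complementation is ambiguous when a groove mutation might also weaken membrane tethering, but these curves show that our mutant tethers normally even when protein is scarce.
2. Present the transfer data next. They were collected under the same conditions, so poor membrane capture does not explain the reduction.
3. State that the results support a requirement for lipid transfer by Atg2 in starvation-induced autophagy. Add no tethering caveat, because that alternative has already been tested for this exact protein.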